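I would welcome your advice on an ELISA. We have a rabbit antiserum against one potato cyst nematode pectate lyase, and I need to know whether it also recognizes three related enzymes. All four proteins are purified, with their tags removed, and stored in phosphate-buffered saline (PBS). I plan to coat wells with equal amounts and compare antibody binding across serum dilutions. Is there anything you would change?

Your plan is sound. If you were testing leaf maceration, I would move each enzyme into phosphate-free buffer near its own pH optimum, because PBS can make a destructive nematode enzyme look feeble. Here the proteins are simply antigens, and no pectin has to be cut. Coat wells overnight at 4 °C with 100 µL of each at 2 µg/mL. Block, add serial serum dilutions, and detect with labelled anti-rabbit antibody, washing between steps. Include preimmune serum and antigen-free wells. Coat all four in PBS and compare their binding curves.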